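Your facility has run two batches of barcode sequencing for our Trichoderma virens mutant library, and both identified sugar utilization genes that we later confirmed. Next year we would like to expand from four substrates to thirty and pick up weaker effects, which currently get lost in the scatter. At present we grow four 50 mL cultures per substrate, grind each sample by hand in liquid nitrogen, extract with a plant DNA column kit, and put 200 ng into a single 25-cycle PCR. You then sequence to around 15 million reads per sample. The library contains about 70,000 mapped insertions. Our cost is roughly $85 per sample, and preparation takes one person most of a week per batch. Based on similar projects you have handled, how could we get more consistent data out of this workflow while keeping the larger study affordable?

We would first try growing the library on agar and harvesting new conidia. Mycelium from liquid can reveal strong hits yet give almost uncorrelated replicates, possibly because chance differences between germlings dominate the biomass. The gain is uncertain in T. virens, so compare replicate fitness correlations in both formats on one familiar sugar. Matched glucose plates filter out general sporulation defects. Keep liquid for substrates that prevent sporulation.

Your 200 ng holds only about 70 genomes per insertion, so deeper sequencing would add little. Pool four reactions of 250 to 500 ng each, at 20 to 22 cycles, and check PCR noise with duplicates on existing DNA. If duplicates agree but cultures differ, also increase the inoculum to about 500 spores per insertion and homogenize the whole harvest before subsampling.

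To save labor and cost, bead-beat the conidia or freeze-dried mycelium and extract in 96-well format, checking a few samples against your current kit. Keep four replicates, spread across batches, each batch with starting and glucose controls. Finally, subsample the pilot reads to see whether 8 million would preserve the weaker effects.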